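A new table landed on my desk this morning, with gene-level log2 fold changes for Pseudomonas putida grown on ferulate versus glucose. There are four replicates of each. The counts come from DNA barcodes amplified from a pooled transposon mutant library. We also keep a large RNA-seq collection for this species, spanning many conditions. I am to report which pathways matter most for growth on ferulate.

A hasty analysis could demote real growth requirements by correcting this table for expression variability. I can see the temptation, with bacterial fold changes, a pathway question, and a compendium all in hand.

That correction belongs to comparisons of transcript abundance. There, some genes range widely in nearly every experiment while others barely budge, and enrichment tends to reward the first kind. Estimating that transcriptional plasticity from a compendium and regressing it out helps reveal unusual responses in the second kind.

But my counts are DNA barcodes. A fold change here tells me how well mutants multiplied relative to the rest of the pool. It does not measure how far a transcript moved, and a gene with perfectly steady expression can still give an enormous growth defect when disrupted. The RNA collection is therefore the wrong yardstick.

I'll proceed with the ordinary fitness analysis. I'll check barcode coverage and agreement among independent insertions, rank genes by their fitness difference between the carbon sources, and run enrichment on that list.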